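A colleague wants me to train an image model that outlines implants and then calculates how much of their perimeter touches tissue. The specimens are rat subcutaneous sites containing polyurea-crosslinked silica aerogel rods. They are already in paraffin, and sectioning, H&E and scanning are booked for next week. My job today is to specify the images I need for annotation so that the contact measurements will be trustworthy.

My specification has to start with egg albumin-coated glass. The rods should section, but on poly-L-lysine, Superfrost or silane they readily wash off early in staining. I would be training the model to outline vacancies, whose edges cannot tell me where tissue actually touched aerogel. Albumin can preserve the rod's position through H&E and coverslipping. That advice rests on sparse evidence, so I will ask for a pilot slide imaged before dewaxing and after mounting. Sections that lose their rods get recut and stay out of the training set.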